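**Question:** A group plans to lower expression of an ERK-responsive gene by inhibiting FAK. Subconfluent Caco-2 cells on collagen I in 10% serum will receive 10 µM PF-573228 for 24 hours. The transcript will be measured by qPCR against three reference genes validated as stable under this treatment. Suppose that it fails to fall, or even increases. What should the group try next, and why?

**Model answer:** A drifting reference gene is the familiar suspect, but three validated references make that unlikely.

The design intervenes at one point and reads the outcome several steps away, trusting each step to pass along a decrease. Regulatory networks do not guarantee this. Other inputs can cushion the loss, and weakened brakes can turn it into a gain. Here FAK is the point of intervention, and ERK is trusted to relay the decrease to the gene. If ERK rises instead, the transcript may be reporting faithfully, while the group wrongly concludes that the compound is inactive or the gene ignores ERK.

In Caco-2 cells grown this way, PF-573228 can reduce FAK phosphorylation and migration yet drive phospho-ERK above baseline, beginning within an hour and still evident at 24 hours. This cannot be assumed everywhere, since other laboratories' systems show lower or unchanged phospho-ERK.

The next experiment should therefore measure both kinases at the original dose. Collect lysates at 1 and 24 hours, express phospho/total ratios relative to vehicle from the same time, and use two-sided tests. Reduced FAK-pY397 with increased phospho-ERK would mean that the drug inhibited FAK but never delivered the intended test of the gene. In that event, follow with a dose series and FAK knockdown or an unrelated inhibitor. Feedback is only a hypothesis, and a rise that persists across these approaches would favor an on-target effect over an off-target one.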